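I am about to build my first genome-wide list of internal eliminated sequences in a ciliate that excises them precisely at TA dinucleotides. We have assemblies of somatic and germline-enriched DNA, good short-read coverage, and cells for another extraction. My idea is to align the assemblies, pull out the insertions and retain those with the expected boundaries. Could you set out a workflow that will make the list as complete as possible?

Your idea makes a good first pass, but save everything it rejects. When only a few retained bases separate two IESs, the aligner reports one insertion. Removing it between the outer TAs also removes the spacer and one retained TA, so the junction is generally wrong and you lose both elements.

1. Realign every insertion locally, trying all equivalent gap positions. Accept those for which one TA-bounded deletion yields the somatic sequence.

2. Separately, map germline reads to the somatic assembly and locate excesses of alignment ends. Leave TA out of the criteria so that it can serve as a check. Nearly all good sites should have one.

3. Compare the lists. For each site found only by reads, fetch the rejected insertion or assemble the locus afresh.

4. Test these sites and the other rejects as two deletions. This is the step that recovers the lost pairs. Identify two nearby TAs at the somatic junction and search within the germline segment for the same TAs with the same spacer. Permit spacers from a single base up to the shortest spacing your aligner dependably separates.

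5. Accept two IESs if each is TA-bounded, each meets the minimum length among your confident calls, and removing both gives exactly the somatic sequence. Counting one TA each, their lengths must total the net insertion. Flag sites with competing solutions.

6. Demand reads across the spacer and outer junctions, because AT-rich DNA readily produces accidental matches. The splitting rule has not been benchmarked, so use your second extraction to amplify and sequence some discordant sites.

7. Estimate sensitivity with previously cloned IESs, bearing in mind that a small set may include no pairs. The first pass probably misses a few percent of elements, but the share due to pairs is uncertain.

8. Score nested IESs separately. They leave no somatic junction of their own, so you would need excision intermediates or a line that retains the outer element.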